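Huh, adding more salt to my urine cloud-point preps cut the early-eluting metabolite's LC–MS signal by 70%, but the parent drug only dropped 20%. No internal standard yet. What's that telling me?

Most likely, salt carried over with the surfactant phase is suppressing ionization. Salts elute near the void, so an early metabolite suffers more than the retained parent. Lower recovery is the second possibility, particularly if the salt shifted the pH, although salting out usually improves extraction.

To separate them, prepare the same urine at both salt levels, spiking one set before extraction and another afterward, and run equivalent neat standards. Post-spike area divided by neat area gives the matrix effect, while pre-spike divided by post-spike gives recovery. For a quicker hint, dilute your existing extracts fivefold. If the gap between high and low salt narrows, that points to suppression.

If it is suppression, return to the lowest salt level that separates cleanly and remove the aqueous layer more thoroughly. Start the gradient at 2 to 5% organic, aim for metabolite retention of at least three times the void time, and divert the front to waste. Ammonium formate or acetate is also worth trying if you're using a nonvolatile salt.

If recovery fell, restore the pH and check that the rich phase hasn't started floating. A very polar metabolite may need SPE or simple dilution instead.

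Before quantifying, add an internal standard for each analyte, ideally isotope-labeled. Labeled parent won't correct suppression at the metabolite's retention time.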